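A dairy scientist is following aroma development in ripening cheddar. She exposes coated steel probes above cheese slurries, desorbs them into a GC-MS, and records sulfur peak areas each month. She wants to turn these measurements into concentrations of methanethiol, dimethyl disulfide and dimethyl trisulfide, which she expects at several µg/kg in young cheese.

Each peak represents what was collected, minus losses, plus anything formed during sampling. If steel oxidizes methanethiol, which remains unproven, the thiol can vanish while polysulfides grow, even with a carbon coating.

It follows that you should avoid steel while supplying surface area and capacity. Thin-film SPME provides the first, and one glass-jacketed PDMS stir bar adds the second. Hang both in the same still headspace at 40 °C for 150 minutes, then desorb them in one tube. Success varies between laboratories, so test cheese with 10 µg/kg methanethiol alone for detection and conversion.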